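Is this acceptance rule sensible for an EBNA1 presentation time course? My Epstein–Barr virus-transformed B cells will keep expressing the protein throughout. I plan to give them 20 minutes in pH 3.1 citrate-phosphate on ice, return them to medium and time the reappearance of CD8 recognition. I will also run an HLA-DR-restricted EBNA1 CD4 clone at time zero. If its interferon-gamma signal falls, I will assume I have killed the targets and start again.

Your CD4 clone is reading cells that have also been through the acid. In Epstein–Barr virus-transformed B cell lines, that treatment takes detectable epitopes off class II as well as class I, while leaving the cells alive and able to present again. Your rule would reject experiments that had worked.

Measure survival with a viability dye, and treat the CD4 response as a second recovery curve. After the acid, neutralise with excess medium and wash several times. Collect one sample immediately and reculture the remainder next to mock-treated cells, sampling both over several days.

Fix each collection for 10 minutes in 1% paraformaldehyde, quench for 10 minutes in 0.2 M glycine, and wash. Use 100,000 targets and 2,000 T cells per well for 18 hours, with antigen-negative targets as background and responses below saturation.

Not every DR allele is guaranteed to respond alike, so check your pairing at time zero and day two. Accept the run when the cells survive and recognition drops to background and then climbs again.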